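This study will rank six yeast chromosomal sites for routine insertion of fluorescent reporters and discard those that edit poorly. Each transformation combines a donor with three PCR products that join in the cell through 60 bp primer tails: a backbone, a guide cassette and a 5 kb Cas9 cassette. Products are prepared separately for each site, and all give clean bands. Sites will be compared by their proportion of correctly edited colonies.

Ranking will wait until fragment ends are verified. A normal-looking Cas9 band can conceal missing overlaps, yielding colonies without Cas9 that make a good site look poor. We will re-amplify every diluted, purified fragment with 20-base primers at its extreme ends, avoiding the tailed primers, which would repair the defect. Water and an assembled plasmid will serve as controls. Fragments that fail while the plasmid amplifies will be remade with another polymerase, accepting somewhat lower fidelity, and retested. Evidence for this defect is sparse, so junction PCR on unedited colonies will check for cassette loss.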